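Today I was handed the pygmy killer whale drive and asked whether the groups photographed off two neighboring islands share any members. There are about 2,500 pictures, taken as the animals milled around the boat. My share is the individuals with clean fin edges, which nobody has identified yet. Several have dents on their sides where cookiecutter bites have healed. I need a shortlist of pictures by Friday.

My instinct is to shortlist square-on fins, but that rule serves outlines. I am matching dents, whose shading may show better from ahead or behind, so I could throw out the very picture linking the islands.

I'll keep whatever shows readable detail, at any heading or range. My scar grade will be just focus (1, 4, or 9) added to contrast (1, 3, or 9), lowest being best. Angle and fin visibility get separate scores for fin work. This is unproven for my species, so I'll trace a few dents through whole surfacings to see when they show.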